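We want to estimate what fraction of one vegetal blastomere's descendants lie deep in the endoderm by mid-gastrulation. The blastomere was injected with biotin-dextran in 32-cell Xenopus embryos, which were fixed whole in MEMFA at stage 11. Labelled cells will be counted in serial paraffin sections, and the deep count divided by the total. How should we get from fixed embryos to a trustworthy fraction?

Deep endoderm is packed with yolk, and any that crumbles away takes labelled cells with it, lowering your fraction. Keeping it requires wax to replace xylene, which must first replace alcohol. If yolk exchanges solvents slowly, a plausible but untested idea, brief clearing leaves the centre unsupported. Yolk therefore argues for longer clearing, despite xylene's reputation for causing brittleness. After absolute ethanol and isopropanol, give 12–16 hours in xylene, then one hour in paraffin at 65°C. The reported improvement is qualitative, so confirm that spare siblings section intact before counting.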